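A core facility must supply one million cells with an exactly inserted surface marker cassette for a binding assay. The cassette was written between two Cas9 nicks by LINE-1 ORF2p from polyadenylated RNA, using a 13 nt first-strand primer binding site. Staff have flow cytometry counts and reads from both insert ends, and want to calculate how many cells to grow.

A usable cell must express the marker, with probability e, and have two clean junctions, with probabilities a and b. Assuming single insertions and independent errors, grow 1,000,000/(e × a × b) cells. Measure a and b separately as indel-free reads over all quality-passing reads.

Using e alone can overstate yield twofold. ORF2p apparently extends mismatched flaps on the poly(A) tail it favors, spoiling about half of first-strand junctions while preserving expression. Binding sites near 30 nt can lift a to roughly 0.8 without lowering e, whereas 50 nt lowers e. Evidence is sparse, so remeasure all three terms after redesigning.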